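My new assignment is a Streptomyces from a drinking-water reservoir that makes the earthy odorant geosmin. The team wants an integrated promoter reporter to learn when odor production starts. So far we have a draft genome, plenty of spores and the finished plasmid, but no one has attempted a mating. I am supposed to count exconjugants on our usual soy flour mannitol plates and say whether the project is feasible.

An exconjugant count reflects the mating agar as well as the strain, so zero on soy flour wouldn't justify abandoning this project. From the outset I'll also plate on casein starch agar (per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, pH 7), supplementing both with 10 mM MgCl₂. Too little is known to predict the winner. On each I'll compare ET12567/pUZ8002 with methylating S17-1, which is sometimes tenfold better. I'll wait at least ten days and restreak shiny latecomers under selection without added magnesium or calcium, as they may be real.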